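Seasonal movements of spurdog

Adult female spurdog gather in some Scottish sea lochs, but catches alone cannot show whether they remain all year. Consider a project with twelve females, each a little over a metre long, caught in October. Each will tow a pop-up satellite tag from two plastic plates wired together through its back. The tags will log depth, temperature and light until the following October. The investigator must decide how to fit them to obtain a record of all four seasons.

Set the plates far enough forward that the front wire crosses the cartilage at the base of the first dorsal spine. The rear wire passes through muscle. Placing both wires further back seems natural, but they can migrate out of that thin muscle, shedding the tag after about six to seven months. Cartilage resists the needle more firmly than muscle does. Avoid the hard spine and vertebral column; no exact depth is established, so first dissect a similarly sized carcass. Evidence is limited, so inspect recaptured sharks for wire movement.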